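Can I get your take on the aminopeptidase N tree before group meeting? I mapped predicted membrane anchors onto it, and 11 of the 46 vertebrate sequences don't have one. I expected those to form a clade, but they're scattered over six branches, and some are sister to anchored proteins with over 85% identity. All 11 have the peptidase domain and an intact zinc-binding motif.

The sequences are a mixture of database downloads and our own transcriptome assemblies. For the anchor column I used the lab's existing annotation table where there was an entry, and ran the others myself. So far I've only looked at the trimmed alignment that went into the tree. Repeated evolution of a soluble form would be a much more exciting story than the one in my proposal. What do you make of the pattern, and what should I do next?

My bet is that most of the 11 are missing their N termini or were annotated differently. Aminopeptidase N is a type II membrane protein whose only anchor lies within roughly the first 35 residues, so an incomplete transcript or wrong start codon removes it while leaving the catalytic domain intact. Scattered losses beside very similar anchored proteins fit that well, and trimming could have hidden the evidence.

Open the untrimmed alignment first and look at the first 100 columns, marking each sequence's source and where its anchor call came from. Sequences that start late are probably truncated, even if they begin with methionine, since ORF finders often just take the next one. If the hydrophobic stretch is present but scored as absent, suspect the annotation. Signal anchors are easily called as cleavable signal peptides, and a blank in the lab table might mean that nothing was run. Ask how and when the table was made. Around 2013, online InterProScan could report domains but omit helices for exact UniProt matches, probably because its stored results excluded licensed predictors. That would make database sequences look soluble beside anchored novel ones, so treat any such negatives as undetermined until retested.

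Then rerun all 46 untrimmed proteins directly through one predictor, such as DeepTMHMM, with Phobius as a second opinion. Include human APN as a control and judge disagreements by eye. For short sequences, check whether the reading frame stays open to the transcript's 5' end, and search the genome or raw reads with the N terminus of a close anchored relative using tblastn. If that fails, 5' RACE is the fallback where you have RNA.

Any survivors become interesting if they have a read-supported start and a convincing cleavable signal peptide, because a secreted form still has to enter the ER. Confirm that they're true ANPEP orthologues by reciprocal searches and synteny, and check for an anchored isoform of the same gene. Soluble APN also arises by shedding, which requires no anchor loss.

For group meeting, I'd show the N-terminal alignment beside the tree, with tips scored as anchored, incomplete, undetermined or candidate soluble. Keep your proposal's story for now, as the alignment and rerun should explain most of these in an afternoon.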